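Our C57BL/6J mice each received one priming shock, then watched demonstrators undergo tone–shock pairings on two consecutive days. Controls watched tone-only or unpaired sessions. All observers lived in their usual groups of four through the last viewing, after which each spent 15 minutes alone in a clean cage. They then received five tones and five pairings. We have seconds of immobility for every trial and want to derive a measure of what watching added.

Each immobility score arises from priming, general arousal, learning from the demonstrators and, eventually, the mouse's own pairings. Housing can add another term, because C57BL/6J observers kept alone from a day before observation tend to acquire less fear afterward. These mice, however, lived with cagemates before and between viewings. A 15-minute hold is an ordinary part of the procedure, so the usual subtraction applies without a housing term.

First put the trials on one scale: F = 100 × seconds immobile / seconds scored. Score 30 seconds for a tone alone and the 28 preshock seconds for a pairing.

The first paired shock arrives after trial 6 has been scored. Therefore each mouse's mean F over trials 1–6 reflects socially acquired fear, while its mean over trials 7–10 reflects direct acquisition.

All groups share priming and handling, so within each block the effect of watching is mean F(paired) − mean F(tone-only). Unpaired controls also witnessed distress, so mean F(paired) − mean F(unpaired) estimates the associative part. Report both differences with confidence intervals, allowing for shared cages.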